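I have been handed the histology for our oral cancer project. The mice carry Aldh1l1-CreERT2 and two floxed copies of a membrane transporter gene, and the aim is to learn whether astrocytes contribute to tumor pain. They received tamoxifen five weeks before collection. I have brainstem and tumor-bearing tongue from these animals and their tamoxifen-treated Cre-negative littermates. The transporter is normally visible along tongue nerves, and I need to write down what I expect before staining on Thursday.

Most people would start by predicting loss in brainstem and normal staining in tongue. But Aldh1l1 is also found in S100-positive Schwann cells of tumor-bearing tongue, and this driver can lower a floxed protein in tongue nerves. If Schwann cells make our transporter, I should predict dimmer nerves in the Cre-positive mice. Those nerves cannot be my unrecombined control.

The evidence covers only one protein, so I need to find the size of the drop myself. I will co-stain Aldh1l1 with S100, check which cells carry the transporter, and ask for reporter tissue to score recombination among SOX10-positive cells.

I must draw outlines on S100, or I will overlook the bundles that lost the most transporter. Then I will subtract background and compare genotypes using one mean per mouse. Some signal may remain in axons and vessels. If nothing changes, I will verify brainstem induction and test nerve DNA for recombination.

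Any pain phenotype could involve Schwann cells or ganglionic glia. Crediting astrocytes would take a second driver or a local deletion.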